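A dimmer glow looks like weaker binding, but that reading can be wrong. When soap-like compounds attach to bacterial surface lipids, they push off a dye, which brightens. Add more compound and the light can fade again, probably because the dye becomes trapped in clusters of compound and lipid.

Structural biologists know a related trap. A concentrated protein can be properly folded yet look disordered by nuclear magnetic resonance, since clumping wipes out the signals of its rigid interior. In each field, a generous sample of something sticky can yield a meagre reading.

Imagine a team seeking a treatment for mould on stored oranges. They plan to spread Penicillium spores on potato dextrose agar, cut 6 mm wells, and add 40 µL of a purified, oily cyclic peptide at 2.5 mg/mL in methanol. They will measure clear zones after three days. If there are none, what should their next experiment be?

Everything would hang on one strong solution of a water-avoiding compound, just the circumstance in which extra material can reduce a response. The peptide stands where the soap or protein stood, and the clear zone is its signal. A blank plate might send the team to still stronger solutions, or persuade them to abandon a good candidate.

On a bacterial lawn, a hydrophobic peptide can make its biggest zone at a small dose and none at ten times that dose. Nobody knows whether clustering is responsible, or whether moulds respond this way too. The next experiment should therefore be a dilution series. Their wells hold 100 µg, so they should repeat that beside 10, 1, 0.1 and 0.01 µg, all in 40 µL, with a methanol control. If a weaker solution works, twofold steps on either side should reveal the smallest and largest doses that inhibit the mould.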